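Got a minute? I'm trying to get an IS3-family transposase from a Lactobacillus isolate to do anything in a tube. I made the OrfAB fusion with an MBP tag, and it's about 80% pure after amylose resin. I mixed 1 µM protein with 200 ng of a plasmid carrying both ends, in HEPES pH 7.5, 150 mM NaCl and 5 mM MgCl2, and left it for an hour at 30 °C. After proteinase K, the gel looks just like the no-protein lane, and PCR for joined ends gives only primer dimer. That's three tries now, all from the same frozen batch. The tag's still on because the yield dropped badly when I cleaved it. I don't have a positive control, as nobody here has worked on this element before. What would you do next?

My best bet is that the protein is soluble but inactive, since MBP can keep misfolded protein in solution and your losses on cleavage fit that. I'd test the element in cells.

Express untagged OrfAB in E. coli carrying your two-ended plasmid at 30 °C, alongside a catalytic DDE mutant. Miniprep after a few hours, run the junction PCR and sequence any band. That gives you a positive control. If it's negative, recheck the frameshift fusion and end boundaries, and test your outward-facing primers on a synthetic junction diluted into plasmid.

Before discarding this batch, try it on plasmid cut once in the backbone before you add protein, with uncut plasmid alongside. Supercoiling can suppress end joining by a copy-out transposase, though that may not hold for the IS3 family.

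Meanwhile, induce a fresh prep at 16 to 18 °C, wash with 1 M NaCl to remove nucleic acid, and run gel filtration. Assay anything outside the void that day, cleaving the tag in the reaction itself. Try 50 nM to 1 µM protein with both linear and supercoiled plasmid, 50 to 100 mM salt and 1 mM DTT, comparing magnesium with 5 mM MnCl2.

Your gel could also be hiding success. IS3 enzymes typically join just one strand, making a figure-eight that needs host replication to become a circle, so trust the PCR over an uncut gel.

If that fails, supply a ready-made junction with abutted ends and look for integration into a supercoiled target plasmid, which is the efficient step for IS911.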